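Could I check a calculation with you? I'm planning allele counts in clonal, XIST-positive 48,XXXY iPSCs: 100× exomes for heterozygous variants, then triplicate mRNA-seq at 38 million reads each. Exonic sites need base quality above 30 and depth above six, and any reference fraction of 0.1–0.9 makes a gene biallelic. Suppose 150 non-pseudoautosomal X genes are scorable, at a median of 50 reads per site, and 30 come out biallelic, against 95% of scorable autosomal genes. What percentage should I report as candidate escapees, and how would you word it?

In a clonal XXXY line, every cell should have the same active X and the same two inactive ones. A silenced gene therefore gives reads from one allele, and a second allele at a heterozygous site means that an inactive X is contributing. Your rule counts that contribution once the minor allele reaches 10% of reads.

Could thin coverage be hiding second alleles and making genes look monoallelic? At seven reads it could, since an allele making up 20% of transcripts would be missed about a fifth of the time. But your median is 50 reads, where you'd expect ten from that allele and need only five, so you'd detect it roughly 98% of the time. The autosomal genes also come out 95% biallelic under the same filters, which tells me the pipeline finds both alleles when they're well expressed. A few shallow or borderline genes could fall on either side of the cutoff, but that won't explain 120 monoallelic calls or materially change the estimate.

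So it's 30/150, and I'd report 20%. I'd word it like this: "Of 150 informative non-pseudoautosomal X-linked genes, 30 (20%) showed biallelic expression (reference allele fraction 0.1–0.9) and were classified as candidate escapees from X inactivation. By the same criteria, 95% of informative autosomal genes were biallelic."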